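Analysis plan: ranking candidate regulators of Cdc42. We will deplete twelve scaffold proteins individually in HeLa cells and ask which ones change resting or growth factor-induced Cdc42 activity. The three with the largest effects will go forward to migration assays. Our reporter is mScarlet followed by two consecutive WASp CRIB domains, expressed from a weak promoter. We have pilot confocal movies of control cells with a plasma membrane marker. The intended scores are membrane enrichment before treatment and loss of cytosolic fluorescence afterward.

The ranking must wait until the reporter's architecture has been tested. Directly adjacent WASp CRIB domains can occupy the plasma membrane without stimulation, even under a weak promoter. Our resting score could therefore reflect the construct itself, and our response score would probably be compressed. The evidence is qualitative and limited to one construct, so we will check it in our cells.

1. We will make three alternatives: a single CRIB fusion, a sandwich with the fluorescent protein between two CRIBs, and one CRIB on dimericTomato. The last two partly prevent resting membrane localization and relocate better than the single domain.

2. All constructs will be imaged untreated beside free fluorescent protein. Any with a strong rim will be dropped.

3. In cells expressing little reporter, we will recruit the ITSN1 catalytic region to the membrane with rapamycin and record for about five minutes. Excess unbound reporter would mask the movement.

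4. Background-corrected cytosolic intensities will give depletion as 100 × (1 − after/before). We will plan around roughly 15% for the single domain, 20% for the sandwich and 30% for the dimer.

5. A response will count only if the membrane-to-cytosol ratio rises and the marker excludes a shape change.

6. Specificity will be assessed by recruiting Rac and Rho activators, then by testing binding to constitutively active GTPases anchored in the nucleus, or on mitochondria for reporters excluded from it.

The dimer is our default, although it can bind overexpressed active Rac1. If excluding Rac proves crucial, we will validate an N-WASP CRIB sandwich. Neither will be assumed to separate Cdc42 from its closest relatives.

We will then repeat the pilot with the chosen reporter and rank knockdowns by their differences from controls at matched expression. Changing the linker, tag or cell line will require new baseline and response checks.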